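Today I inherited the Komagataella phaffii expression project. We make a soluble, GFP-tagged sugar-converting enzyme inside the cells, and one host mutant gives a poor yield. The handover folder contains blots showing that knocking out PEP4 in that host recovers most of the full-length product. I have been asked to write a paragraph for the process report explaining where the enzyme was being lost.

Better yield doesn't give me a location. The knockout might alter nutrient signaling and stabilize enzyme that never reaches the vacuole. That mechanism is unproven, so I need to look in this host.

I'll stain vacuoles and measure whether the recovered GFP lies inside them. In the mutant with Pep4, I'll seek luminal fluorescence and a 27 kDa GFP fragment that diminishes after knockout. I'll also compare mobility with and without phosphatase, since reduced phosphorylation would point upstream.

Vacuolar buildup with Pep4-dependent cleavage lets me write "vacuolar." Otherwise I'll write "Pep4-dependent, possibly indirect, site unknown."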